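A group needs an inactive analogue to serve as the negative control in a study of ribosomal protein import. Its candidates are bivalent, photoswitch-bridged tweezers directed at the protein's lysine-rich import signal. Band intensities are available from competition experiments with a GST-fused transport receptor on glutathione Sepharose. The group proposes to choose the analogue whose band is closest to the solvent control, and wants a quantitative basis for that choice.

The resin can bind these tweezers. Band intensity therefore sums receptor-bound and possibly tweezer-tethered protein, while adsorption depletes inhibitor, so active analogues can appear inert.

Without beads, excess tweezer leaves a fraction f of receptor-free signal uncovered. Simple competition gives KD,app = KD/f. Anisotropy tracks receptor binding and thus reveals this shift.

Preincubate 50 nM fluorescent signal peptide with 20 µM analogue, since displacement may fail, then titrate receptor and fit KD,app. Choose an analogue with KD,app/KD reproducibly near one. Evidence is limited, so verify inactivity with intact protein.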